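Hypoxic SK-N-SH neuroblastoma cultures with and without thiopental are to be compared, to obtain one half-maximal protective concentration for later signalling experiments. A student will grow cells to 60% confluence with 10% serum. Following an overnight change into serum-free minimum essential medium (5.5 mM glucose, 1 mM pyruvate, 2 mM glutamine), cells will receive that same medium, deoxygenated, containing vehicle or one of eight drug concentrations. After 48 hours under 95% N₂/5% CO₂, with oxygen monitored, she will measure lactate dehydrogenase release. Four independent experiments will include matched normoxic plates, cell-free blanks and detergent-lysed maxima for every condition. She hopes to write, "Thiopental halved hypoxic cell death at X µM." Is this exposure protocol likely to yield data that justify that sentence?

The sentence requires that hypoxia cause substantial death above the normoxic background, that the assay measure it faithfully, and that thiopental remove at least half of it.

Measurement is well covered. Hypoxia can raise cellular lactate dehydrogenase, and thiopental may alter cell number or enzyme activity, but lysed maxima for every condition largely correct for these effects. Blanks address optical interference, normoxic plates reveal drug toxicity, and deoxygenated medium with oxygen monitoring guards against inadequate hypoxia.

Low oxygen does not guarantee death, however. Neuroblastoma cells can sustain themselves by glycolysis until glucose runs out or acid accumulates, and these cultures receive fresh, buffered medium at the start. As an illustration, 20,000 cells in 100 µL have 550 nmol of glucose. At an assumed 0.2 to 0.5 pmol per cell per hour, that lasts about 55 to 140 hours. The actual density and volume could shift this considerably, but fuel may well outlast the 48-hour exposure.

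Serum withdrawal might be expected to supply the missing stress. Yet overnight starvation also slows proliferation and protein synthesis, keeping the cultures subconfluent and lowering their ATP demand. That can make them more tolerant of hypoxia, although findings are mixed and some laboratories see the opposite. To the extent that thiopental protects by reducing energy expenditure, starvation also pre-empts its effect. Meanwhile, any death caused by nearly three days without serum will raise the normoxic background.

The surviving risk is therefore that hypoxic vehicle wells release little more enzyme than normoxic ones. If the values were 15% and 10%, for example, the entire protective curve would have to fit within five percentage points. Eight concentrations and four repeats would be unlikely to locate its midpoint. Even with a good curve, half-maximal protection equals halved death only if maximal protection is complete.

As written, the protocol cannot be relied on to justify the sentence. The student should first run a vehicle-only time course at 24, 48 and 72 hours, with and without serum and with matched normoxia. The titration should follow only under a condition giving reproducible excess death of roughly 30 percentage points or more, with X read as the concentration that halves that excess.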